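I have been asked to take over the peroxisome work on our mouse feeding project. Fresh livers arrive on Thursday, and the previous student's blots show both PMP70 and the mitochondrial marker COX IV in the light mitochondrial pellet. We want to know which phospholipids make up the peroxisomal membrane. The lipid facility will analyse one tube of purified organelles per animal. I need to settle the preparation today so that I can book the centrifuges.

Most people would load that pellet onto a dense iodixanol gradient. Is there any reason for me to do otherwise?

There might be if I were assigning proteins by their distributions across fractions. Mixed pellets are acceptable then, and finely stepped spins after gentle lysis can distinguish peroxisomes from mitochondria, probably through size. In cultured cells, that can work better than an 8–18% gradient, although peroxisomes remain hard to tell from endoplasmic reticulum.

But the facility gets one tube per animal. There is no profile to compare, and any mitochondrial lipid in that tube will be counted as peroxisomal. I need physical purity, so the usual preparation is right.

I will homogenise gently in isotonic sucrose, remove nuclei and heavy mitochondria, collect the light mitochondrial pellet, and run it in self-forming 25% iodixanol. Liver peroxisomes should band denser than the mitochondria. Since iodixanol results vary between laboratories, I will blot every fraction for PMP70, COX IV and calnexin, then pool only the cleanest peroxisomal fractions.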